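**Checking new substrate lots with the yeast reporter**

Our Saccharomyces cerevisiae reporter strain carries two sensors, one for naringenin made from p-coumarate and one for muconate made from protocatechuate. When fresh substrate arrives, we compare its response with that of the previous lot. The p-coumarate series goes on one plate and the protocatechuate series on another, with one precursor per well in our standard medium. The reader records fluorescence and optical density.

1. Use the routine dose-response comparison. A second precursor can amplify a signal it cannot trigger alone when cells metabolise both together, but each well here receives only one, so mixture controls are unnecessary.
2. Run old and new lots side by side in the dual-sensor strain, because single-sensor strains may have different ranges.
3. Subtract medium blanks, divide fluorescence by optical density, and subtract the unfed value to isolate induction.
4. Accept lots that agree within the usual tolerance at unsaturated doses with normal growth, since plateaus hide differences.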